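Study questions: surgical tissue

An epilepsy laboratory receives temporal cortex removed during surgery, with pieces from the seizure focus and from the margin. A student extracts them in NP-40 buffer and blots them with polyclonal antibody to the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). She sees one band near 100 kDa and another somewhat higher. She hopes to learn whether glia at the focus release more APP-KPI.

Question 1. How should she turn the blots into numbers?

Answer 1. She should quantify only the upper KPI band, after confirming it with antibodies to the cleaved ends of secreted APP.

First, she separates spare extract on a 7.5% gel and detects rabbit anti-KPI and mouse anti-sAPPα in different fluorescence channels. A rabbit anti-sAPPβ goes on parallel lanes. She notes the ladder position at which KPI overlaps the upper sAPPα band. The lower sAPPα band is no guide, because it comes from APP695, which has no KPI domain.

Next, she places a narrow box of identical size over that position in each lane, with its bottom at the dip above the 100 kDa band. She samples background clear of both bands, normalises for loading and checks the box against the overlap on each co-probed membrane. Her rule for unresolved lanes must be fixed while samples are still coded.

Question 2. Why should she not add the two bands?

Answer 2. Although they look like sAPPα and sAPPβ, the lower one can be negative with both cleavage-specific antibodies. Immature APP and the related protein APLP2 are candidates. Adding it could create or conceal a difference between focus and margin, so she should list it separately as unidentified. This pattern is known from just one antiserum and a little frontal cortex material, and her own co-stain must show whether it holds in surgical tissue.

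Question 3. Would a stronger upper band demonstrate greater release from glia?

Answer 3. It would not. NP-40 dissolves full-length APP, and losing 5–10 kDa through cleavage is too small a change to separate the forms reliably. Her value is pooled APP-KPI immunoreactivity. To claim more secreted protein, she needs a rise in the upper sAPPα or sAPPβ band. She could also prepare detergent-free, high-speed supernatants and verify that an antibody to APP's intracellular C-terminus finds no full-length protein. Neither approach identifies the cells responsible, even though brain APP-KPI is mainly glial.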